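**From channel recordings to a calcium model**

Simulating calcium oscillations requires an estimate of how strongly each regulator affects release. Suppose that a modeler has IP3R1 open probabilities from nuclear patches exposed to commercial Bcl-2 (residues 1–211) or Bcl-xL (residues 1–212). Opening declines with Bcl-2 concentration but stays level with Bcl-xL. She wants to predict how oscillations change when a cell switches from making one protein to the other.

Setting Bcl-xL inhibition to zero could build an artifact into every prediction. Both reagents lack their membrane anchors, and limited evidence indicates that only Bcl-2 inhibits without one.

She needs new recordings with Bcl-xL residues 1–233. Intact mass should first exclude tail clipping, and nanomolar inhibition of Bax-driven liposome leakage should establish activity, which folding alone cannot do. She can then titrate both Bcl-xL forms at submaximal IP3, divide open probabilities by the vehicle value, and fit the full-length curve. The resulting predictions will still need testing in cells.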